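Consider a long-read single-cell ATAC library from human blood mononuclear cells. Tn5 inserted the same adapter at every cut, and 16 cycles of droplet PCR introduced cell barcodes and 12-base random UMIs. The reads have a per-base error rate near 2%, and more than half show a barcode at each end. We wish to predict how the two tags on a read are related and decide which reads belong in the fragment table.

Most reads with two barcodes will carry two copies of one UMI. A working expectation is 80%, far above the 4^(−12) predicted by independent priming. Independence fails because the adapters on a strand are complementary. They are thought to close into a temporary hairpin in which the untagged 3′ end uses the strand's own 5′ tag as a template. The insert remains single. A minority of molecules receive their second tag from another primer and so bear different UMIs.

Begin by extracting both tags and reverse-complementing one. Resolve cell barcode errors by comparing the copies, and withhold pairs that cannot be reconciled as possible chimeras.

Next, tabulate the edit distances between paired UMIs. Copies form a large peak at zero with a shoulder of sequencing errors, whereas unrelated UMIs form a smaller hump near 7–8. Exact identity is too strict a test. For length L and error rate e,

P(exact agreement of true copies) ≈ (1−e)^(2L).

Here this is 0.98^24, or 62%. Instead, shuffle UMIs among reads of the same cell and select a threshold in the valley that excludes nearly all shuffled pairs.

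Admit matched, unmatched and single-barcode reads to the table. This is the most consequential decision, since matched reads supply about half the usable data. Apply mutual UMI correction to that class alone. Then remove duplicates by cell barcode and insertion coordinates. Later priming may give a fragment additional UMIs, so count them within duplicate groups before treating them as molecule labels.

Finally, verify that matching far exceeds the shuffled background and that the hump resembles that background. Matched reads should have diverse UMIs and one alignment, whereas an insert joined to its reverse complement is an artifact. Scarce matches call first for a check of extraction and orientation.

The folding mechanism is inferred, and these proportions are known from only one platform. Determine them afresh for each protocol.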